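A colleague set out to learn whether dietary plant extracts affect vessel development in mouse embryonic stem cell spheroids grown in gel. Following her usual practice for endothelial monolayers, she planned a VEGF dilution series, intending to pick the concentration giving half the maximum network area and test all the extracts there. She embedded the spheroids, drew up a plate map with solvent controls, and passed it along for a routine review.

The titration should be replaced. Such spheroids can vascularize unaided, so there may be no half-maximal concentration. VEGF and FGF2 mainly shift growth from internal assembly toward outward sprouting, and an extract could destroy vessels under only one condition.

She should test every extract both unsupplemented and with 50 ng/mL VEGF plus 20 ng/mL FGF2, compare it with the matching solvent control, and pursue effects in either. Transfer to mouse cells is unproven, so she should first verify that both media support networks and that supplements increase early sprouting.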